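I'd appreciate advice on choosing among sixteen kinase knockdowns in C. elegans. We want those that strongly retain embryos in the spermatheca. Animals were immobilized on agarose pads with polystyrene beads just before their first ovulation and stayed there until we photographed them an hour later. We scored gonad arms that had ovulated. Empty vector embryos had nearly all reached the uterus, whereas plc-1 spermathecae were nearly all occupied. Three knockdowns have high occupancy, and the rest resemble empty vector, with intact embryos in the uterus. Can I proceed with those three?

Yes, your counts are a reasonable basis for that choice. Normal occupancy can mislead when worms crawl freely until they are killed, because movement may help expel embryos from a spermatheca that would fail in a still animal. Your worms were already immobilized when they ovulated. The embryos that reached the uterus got there without help from crawling, and your controls show that the mounting allows transit and that the assay reveals retention.

Analyze the counts as usual. For each knockdown, report the occupied fraction with a confidence interval and compare it with empty vector from the same session. If you scored one arm per worm, Fisher's exact test is suitable. If you scored both, account for their belonging to the same animal. Adjust for the sixteen comparisons.

Then verify the identity of the three clones and repeat them on fresh plates. You can leave the other thirteen out of the follow-up, reporting that they showed no strong retention under these conditions, with the usual caveat that RNAi may have been incomplete.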